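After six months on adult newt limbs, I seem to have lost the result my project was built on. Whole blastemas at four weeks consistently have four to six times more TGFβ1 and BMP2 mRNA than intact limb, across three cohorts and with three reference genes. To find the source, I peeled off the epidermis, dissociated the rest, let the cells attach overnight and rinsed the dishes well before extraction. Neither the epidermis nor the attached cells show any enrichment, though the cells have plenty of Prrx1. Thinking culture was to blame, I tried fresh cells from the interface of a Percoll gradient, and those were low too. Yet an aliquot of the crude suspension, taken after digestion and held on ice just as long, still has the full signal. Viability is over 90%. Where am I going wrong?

Your result is probably intact, and my best bet is that the signal is in red cells you're discarding. The crude suspension keeps it, so digestion and waiting aren't destroying it. Rinsing removes nonadherent cells, and collecting the Percoll interface leaves dense ones behind. Prrx1 shows that you recovered fibroblastic blastema cells, but they needn't be the source.

Newt erythrocytes are nucleated, can express TGFβ1 and BMP2, and collect in adult blastema vessels, so they could raise bulk expression without any change in resident cells. The evidence is mixed and this may not hold everywhere, so check it in your animals. Granulocytes and clumped thrombocytes may also pellet and contribute TGFβ1. The other possibility is incompletely digested fragments, such as vessels or skeletal tissue, which also sink and attach poorly.

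Repeat the preparation and keep everything: crude input, anything caught on a strainer, each Percoll layer, the pellet, and the overnight medium and rinses, spun down. Measure both transcripts alongside Prrx1, adult globin, CD41 for thrombocytes, CD45 for leukocytes and VE-cadherin for endothelium. Add equal amounts of spike-in RNA at lysis and calculate each fraction's share of the input, since reference genes may differ greatly between these cell types. If material is short, start with input, interface and pellet, and examine a Giemsa-stained smear of each.

Run peripheral blood from both amputated and unamputated animals too. High expression in both would suggest that blastemas simply hold more of these cells, while a rise after amputation would suggest a systemic response. If blood is positive, purify erythrocytes to exclude leukocytes: wash on a 15 µm mesh, spin the retained cells through 30% Ficoll at 100 g for 20 minutes, and check purity microscopically. Include controls without reverse transcriptase, since these cells contain genomic DNA. Comparing blastemas with and without perfusion with amphibian saline helps separate circulating cells from those lodged in tissue, though clumped erythrocytes may not flush out. If the signal follows fragments instead, digest them further and refractionate.

Confirm the source by HCR or RNAscope with globin and a vessel marker on four-week and intact sections, which is also your fallback if the fractions are ambiguous. Include a no-probe control, because red cells autofluoresce strongly. Your three cohorts still stand as whole-tissue enrichment, and a blood source may be functional, so it could become the project's most interesting finding.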